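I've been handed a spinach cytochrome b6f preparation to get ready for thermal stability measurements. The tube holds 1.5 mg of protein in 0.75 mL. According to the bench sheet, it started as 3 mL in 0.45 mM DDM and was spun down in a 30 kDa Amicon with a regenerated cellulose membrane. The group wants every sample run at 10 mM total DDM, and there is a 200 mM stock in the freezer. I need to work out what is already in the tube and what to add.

My first instinct is to multiply by four, since 70 kDa micelles ought to sit above a 30 kDa filter. But that comparison doesn't predict retention. Dilute DDM goes straight through a 50 kDa polyethersulfone Vivaspin, yet builds up in cellulose of the same rating and in 30 kDa units of either kind. I need an empirical factor for this device at this starting concentration.

For about half-millimolar DDM in a 30 kDa Amicon, that factor, cf, is roughly 0.6, on a scale where zero is no build-up and one is total retention. With fold concentration n = 4, I get:

final = initial × [1 + cf × (n − 1)] = 0.45 × 2.8, or about 1.3 mM.

That makes just under 1 µmol of free DDM.

Then there's the detergent on the protein, which no choice of filter would have removed. It's usually less than two grams per gram. At 511 g/mol, one gram per gram gives me 2.9 µmol and two gives 5.9. So bound detergent probably dominates, and my working total is about 3.9 µmol, possibly as much as 6.8.

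The addition is (target × mixture volume − amount present) / (stock − target). That comes to (7.5 − 3.9) / 190 mL, or 19 µL, but only about 4 µL at the high end. The spread is too wide for me to pipette on a guess.

I'll therefore measure an aliquot by proton NMR with 1 mM DSS, comparing integrals per proton and correcting for dilution. Protein overlaps the alkyl region, so I'll take the single-proton maltoside peak at 5.34 ppm, which needs about 0.2 mM or more.

I'll also repeat the spin with buffer alone, because the factor is only thinly supported. If feed, retentate and filtrate amounts balance, I can calculate cf = (final − initial) / (3 × initial). Thylakoid lipids could push retention above that blank, so the real sample's result will decide the addition.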